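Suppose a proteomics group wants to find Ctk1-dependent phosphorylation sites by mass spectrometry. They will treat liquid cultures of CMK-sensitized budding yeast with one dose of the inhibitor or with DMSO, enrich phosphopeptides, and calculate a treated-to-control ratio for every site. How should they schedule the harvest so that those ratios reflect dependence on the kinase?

Each ratio records phosphorylation at the moment of harvest. After one dose in liquid, Ctk1-dependent phosphorylation falls within 15 minutes, then recovers at least partly by 60–90 minutes. Recovery pulls the ratio back toward one, so a late harvest makes real targets look weak, whichever instrument reads them.

It follows that collection must precede recovery. Laboratories disagree in their findings, so first blot a known Ctk1-dependent site in your strain and its parent at 0, 15, 60 and 90 minutes. With the early drop confirmed, add 20 µM CMK and harvest for spectrometry at 15 minutes.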